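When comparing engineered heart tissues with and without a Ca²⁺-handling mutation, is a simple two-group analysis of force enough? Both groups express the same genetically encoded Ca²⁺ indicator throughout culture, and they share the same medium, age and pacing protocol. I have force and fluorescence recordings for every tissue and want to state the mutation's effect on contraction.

That analysis could make a serious defect look minor. The indicator continually binds Ca²⁺, so it can partly relieve the disease while weakening healthy tissue. Identical expression does not guarantee identical effects.

Run both genotypes untransduced, with empty vector and with indicator. Compute R, mean mutant force divided by mean control force, for each. Quote 1 − R from untransduced tissues, and suspect masking if R(indicator) exceeds R(empty vector). Evidence across mutations is thin, so yours may differ. Until you check, describe your result as conditional on indicator expression.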